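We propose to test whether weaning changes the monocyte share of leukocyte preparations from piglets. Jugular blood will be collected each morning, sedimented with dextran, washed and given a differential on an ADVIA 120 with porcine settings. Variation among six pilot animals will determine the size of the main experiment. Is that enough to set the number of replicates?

Before choosing a number, consider that the pilot sorts processed cells by a substance they may not retain. Cells under strain often lose their distinguishing signal and enter the wrong category. In cultures infected with a fluorescent reporter virus, for example, dying fused cells stop glowing and are scored as uninfected.

Here the signal is peroxidase staining. Fading neutrophils would inflate the monocyte share, and uneven handling could add scatter. You would then size the experiment around an artefact, and extra piglets would not remove the bias.

With human blood, even gentle dextran sedimentation releases myeloperoxidase and sends some neutrophils into this analyser's monocyte gate. Pig cells need checking. In all six pilot preparations, take totals from the nuclear (baso) channel and measure composition by flow cytometry with porcine lineage markers. A consistent excess of analyser monocytes would support the suspicion. Calculate replicates from the flow results, and keep that method for the main experiment.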